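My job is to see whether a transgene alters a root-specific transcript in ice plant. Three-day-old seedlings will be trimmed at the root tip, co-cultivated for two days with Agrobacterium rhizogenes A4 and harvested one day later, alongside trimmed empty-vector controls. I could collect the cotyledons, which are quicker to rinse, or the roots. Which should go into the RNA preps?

Wounding itself could shift the transcript, but the controls get the same cut. Taking roots would mean sampling where I operate, which misleads whenever the response develops somewhere else. That happens with A. tumefaciens EHA105 in these seedlings: cutting the root improves transformation, yet cotyledons stain for the reporter and roots don't, so root samples risk false negatives.

For that trap to catch me, my bacterium would have to leave roots without expression. Mine is A. rhizogenes A4, which gives staining in the roots of nearly all seedlings this young, one to two days after co-cultivation. The evidence is somewhat thin, but it covers my age and timing.

Roots it is, since cotyledons can't report on a root-specific transcript. I'll cut them off on the planned day, rinse, blot and freeze them, and compare construct with empty vector using my normal reference gene and no-RT controls.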